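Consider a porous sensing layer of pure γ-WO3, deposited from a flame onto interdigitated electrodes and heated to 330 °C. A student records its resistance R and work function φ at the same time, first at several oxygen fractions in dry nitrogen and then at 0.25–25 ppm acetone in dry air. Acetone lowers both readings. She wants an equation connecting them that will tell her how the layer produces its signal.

Test the oxygen data before taking any slope from them. Plotted separately against oxygen, R and φ must both rise reversibly, and ln R must be linear in φ. The reason follows from what each measurement senses.

Work function sums band bending, electron affinity and the bulk Fermi position:

Δφ = qΔVs + Δχ + Δ(Ec − EF).

Resistance controlled by depleted grain contacts follows the barrier, with a transport factor m_ref:

qΔVs = m_ref·kT·ln(R/R_air).

For an unchanged bulk, substitution gives

Δφ = m_ref·kT·ln(R/R_air) + Δχ.

Thus an oxygen series reveals m_ref only when affinity stays fixed. Oxygen that captures electrons raises R and φ together. Oxygen adsorbed as molecules might instead alter dipoles and move φ alone. This is a proposed, unproven reason why flame-made, undoped γ-WO3 can give a non-monotonic curve in dry gas. Such a curve has no single slope and should be reported unfitted. Because the evidence is narrow, confirm the apparatus on SnO2, test every phase and composition, and retain references that pass.

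Now hold oxygen constant and vary acetone from below 1 ppm to tens of ppm, as the student did. If any affinity change is proportional, so that Δχ = a·kT·ln(R/R_air), then

ln(R/R_air) = Δφ/(mkT), with m = m_ref + a.

The acetone series can therefore be straight even when the oxygen series is not, and its separately fitted m is then the better guide to transduction. With kT = 52 meV, each resistance decade spans 120m meV.

An m near one is consistent with depletion control, but linearity cannot show that a is zero. An m far below one suggests an additional process. Establish the probe's noise floor and seek spectra before attributing it to affinity or subsurface charge storage.

Rearranging gives Δχ = Δφ − m_ref·kT·ln(R/R_air). Inserting the acetone slope would return zero by construction, so this step needs an independently validated m_ref as well as an unchanged bulk. Otherwise, report a range over plausible slopes.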